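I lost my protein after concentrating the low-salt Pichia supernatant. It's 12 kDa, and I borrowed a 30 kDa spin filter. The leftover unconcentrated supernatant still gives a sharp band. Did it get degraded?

Probably not. A 12 kDa protein will usually pass through a 30 kDa membrane, so it is most likely in the flow-through. The sharp band in your leftover supernatant also argues against degradation. If you still have the filtrate, keep it cold, because you can probably recover most of the protein.

1. Run the starting supernatant, flow-through and retentate on a Tricine or high-percentage gel, loading equivalent fractions of each. A flow-through band about as strong as the starting band settles it.
2. Concentrate the flow-through or leftover supernatant in a 3 kDa unit at 4 °C, at the manufacturer's recommended speed. It will be slower, but a 10 kDa cutoff is too close to be dependable.
3. If the band is missing from both fractions, the protein probably stuck to the membrane or precipitated. Rinse the membrane with a little buffer containing 0.3 to 0.5 M NaCl, and run that rinse and any pellet on the gel. In that case, use regenerated cellulose next time, add about 150 mM NaCl, and avoid spinning nearly dry.

I would only suspect proteases if new, smaller bands appear, in which case add 1 mM PMSF and work cold. For volumes too large to spin conveniently, ion exchange capture is a good alternative. Try a small aliquot first, and keep every fraction until you have seen the gel.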